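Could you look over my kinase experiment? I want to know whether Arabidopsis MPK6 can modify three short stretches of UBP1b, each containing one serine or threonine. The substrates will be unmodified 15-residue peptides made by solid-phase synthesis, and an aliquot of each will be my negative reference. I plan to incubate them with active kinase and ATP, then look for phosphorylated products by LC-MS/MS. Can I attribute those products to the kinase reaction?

Yes. The starting material needs suspicion when it has been made in cells. Full-length AtUBP1b, for example, can already bear phosphate when purified from E. coli. Your peptides are assembled chemically from unmodified amino acids and never meet a cellular kinase, so they are valid unphosphorylated references as supplied. An ordinary assay will do.

1. Confirm each peptide's identity and purity from its analytical data. Dissolve it and set aside your reference aliquot.
2. Set up a separate reaction for each peptide with active MPK6, ATP and a magnesium-containing kinase buffer, following the conditions recommended for your enzyme.
3. Include the usual tube without enzyme, and a reaction with a known MPK6 substrate. The latter tells you whether a negative result simply reflects inactive kinase.
4. Incubate at 30 °C and take samples at the start and at a few later times, such as 15, 30 and 60 minutes. Stop each by acidifying it.
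5. Desalt the samples and run them with the same LC-MS/MS method. Inject references first, and put blanks between reactions to limit carryover.
6. Look for a mass increase of 79.966 Da per phosphate, dividing by the charge to find the expected shift in m/z. A real product should accumulate with time.
7. Use the fragment ions to confirm the peptide's identity and the position of the phosphate. Avoid reading the ratio of product and substrate peaks as an exact yield, because the two may ionize differently.

A positive result will show that the stretch can be modified as a free peptide. Its accessibility in the folded protein is a separate question.

Go ahead with the peptides as they are, without phosphatase pretreatment, and assign products that accumulate in the complete reaction to the kinase.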